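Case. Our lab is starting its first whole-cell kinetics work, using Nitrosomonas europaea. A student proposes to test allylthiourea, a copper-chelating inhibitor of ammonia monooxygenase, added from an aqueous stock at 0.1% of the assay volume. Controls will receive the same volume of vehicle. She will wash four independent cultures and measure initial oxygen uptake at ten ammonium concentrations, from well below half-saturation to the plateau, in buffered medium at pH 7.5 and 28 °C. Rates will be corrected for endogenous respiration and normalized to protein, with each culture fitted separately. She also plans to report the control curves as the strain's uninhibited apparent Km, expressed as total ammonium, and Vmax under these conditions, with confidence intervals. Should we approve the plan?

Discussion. The control curves are being asked to stand for uninhibited cells, so I first want to know whether anything in them inhibits. Vehicle controls are usually trusted because the solvent is inert towards the target. I know ammonia monooxygenase attacks many small organic molecules, and even a little DMSO or ethanol could distort the curve while leaving the inhibitor comparison looking tidy, though results for low levels of DMSO differ between labs. But this stock is aqueous. Adding one part of water per thousand does nothing, so that worry goes.

Next, Michaelis-Menten fitting was built for an isolated enzyme with a known substrate supply. Here the enzyme sits in a living cell, uses free ammonia, and depends on electrons returned from hydroxylamine oxidation. That would undermine a claim about intrinsic enzyme constants, but she is claiming apparent values for the strain. At fixed pH and temperature, free ammonia is a fixed fraction of total ammonium, and she states which she is reporting.

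Does oxygen uptake track the right process? Both the monooxygenase and the terminal oxidase consume oxygen, but during steady oxidation to nitrite their combined demand is proportional to ammonia use. Endogenous respiration is subtracted, so a Vmax in oxygen units per protein is meaningful.

Could the cells change the assay while she measures it? They make acid and nitrite and use up substrate, but buffer and initial rates keep those changes small. Washing removes carried-over ammonium and nitrite. From what I know of this organism, its half-saturation is in the high micromolar to low millimolar range of total ammonium at this pH, so the low points should last long enough to give a slope.

That leaves whether the data can support the intervals. Ten concentrations reaching from well below half-saturation to the plateau constrain both parameters, and four separately fitted cultures supply real biological replication. Copper chelation might complicate assigning an inhibition mechanism, but it cannot affect controls that never see the compound.

None of my objections survives, and I am confident the design supports what she intends to report. I would approve it as written.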